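How can a model match its data and still give the wrong number? A stepped polymer film on a nonstick coating flattens partly by sliding. Fix the sliding at zero, and the fit credits the speed to a runnier liquid, underestimating viscosity, severalfold when the chains are long. Generally, the parameters left free pay for an incorrect fixed one.

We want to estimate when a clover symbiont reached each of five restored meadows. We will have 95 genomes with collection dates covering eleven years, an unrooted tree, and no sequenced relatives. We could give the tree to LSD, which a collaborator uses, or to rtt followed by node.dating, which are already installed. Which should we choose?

The second route freezes an uncertain choice before dating begins, inviting the same kind of compensation.

- The assumed sliding corresponds to the root picked by root-to-tip regression.
- The viscosity corresponds to the branch durations, and hence the arrival dates.
- The convincing fit corresponds to a high R².

A misplaced root could make an arrival seem too early or too late. The remedies differ, though. Viscosity can be calibrated on bare silicon, leaving only sliding to fit, whereas supplying even the true substitution rate does not rescue regression rooting.

Choose LSD, and make sure that root search is on, so that the root is estimated within the dating fit. In an idealised, well-mixed population with a strict clock, such methods fail diagnostics about one time in twenty or less, against roughly one in five or more for regression rooting, but five separate meadows may behave differently, and population structure can bias even a joint fit. Run predictive and residual checks before comparing meadows.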